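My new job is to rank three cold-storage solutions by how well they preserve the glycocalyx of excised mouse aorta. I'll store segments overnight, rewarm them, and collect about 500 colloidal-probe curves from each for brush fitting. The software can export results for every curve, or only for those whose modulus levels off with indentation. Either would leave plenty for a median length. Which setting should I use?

Both routes apply the same equation to every spot without asking whether it belongs there. If part of a model is locked and wrong, the error has to come out in the parts that can move. I remember this from motor learning: holding noise constant probably makes fits blame too much variability on executing a reach and too little on planning it, though the mean curves look fine.

What I've locked is the existence of a brush. Excised endothelium is a mosaic of coated and bare areas, and bare cells often stiffen with depth, which the fit turns into a short length and a high modulus. If I pool everything, a solution that strips patches will seem to thin the coat. If I filter for a plateau, I may remove those very patches, and a damaging solution could rank well.

So I'll export everything, drop the overall median, and classify before interpreting. I'll fit a two-component Gaussian mixture to log deep modulus and log length, with many random starts, and map the labels to see that they form patches. Lengths from the short, stiff cluster get discarded. Each segment gets a covered fraction and, separately, a geometric mean length from its covered sites, and I'll compare the solutions on both.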